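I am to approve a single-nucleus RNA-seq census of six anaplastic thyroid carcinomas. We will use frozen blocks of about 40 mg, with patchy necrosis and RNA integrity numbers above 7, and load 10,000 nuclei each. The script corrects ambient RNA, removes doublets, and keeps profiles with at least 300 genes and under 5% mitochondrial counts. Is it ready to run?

That last condition describes a nucleus from healthy tissue, and it acts before I see any data. When a rule is drawn from typical cases, its mistakes pile up in one atypical class. Fisheries analysts who recognize a port call only by a position inside the harbor miss every call made with a silent transmitter.

My silent vessels would be nuclei from the necrotic patches. Tissue dying inside the patient can give high mitochondrial fractions despite good RNA, and in this cancer those profiles can include much of the malignant compartment. I could discard most of a block and then report it as poor in tumor cells.

So the script needs changing. I will raise the ceiling to about 50%, a working precedent from few patients, and tabulate what 5%, 10% and 20% would remove per sample. I will subcluster any mitochondria-rich group and inspect lineage markers and inferred copy number. Adjacent sections will be stained for cleaved caspase-3, which reveals death independently of nuclear isolation. Supported populations stay, and low-complexity clusters without a lineage go.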